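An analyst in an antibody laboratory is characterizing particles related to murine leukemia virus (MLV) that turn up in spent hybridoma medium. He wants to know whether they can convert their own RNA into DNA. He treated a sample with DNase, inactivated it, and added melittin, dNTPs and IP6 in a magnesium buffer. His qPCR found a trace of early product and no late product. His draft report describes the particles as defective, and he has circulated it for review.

The customary test supplies DNA precursors and a core stabilizer, but that can make functional particles look defective. Melittin-treated MLV also requires millimolar ribonucleotides to synthesize DNA efficiently. Whether these related particles do is uncertain, so he should check before reporting.

He should split the DNase-treated sample three ways, adding 6.7 mM neutralized ATP, 6.7 mM neutralized CTP or neither. GTP, UTP and additional IP6 are poor alternatives, because the cores they stabilize still make little DNA.

Every tube should contain 40 µM IP6, 6.25 µg/mL melittin, 3.3 mM MgCl₂, 75 mM NaCl and 25 mM Tris, pH 7.4, plus 80 µM dTTP, 60 µM dCTP, 52 µM dATP and 46 µM dGTP. Following 10 hours at 37 °C, he should column-purify and measure early, intermediate and late DNA. A working MLV vector provides a positive control, while no-dNTP and AZT triphosphate tubes help distinguish synthesis from leftover mouse DNA.

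If supplementation yields late DNA, the draft's conclusion is wrong. If only the vector responds, he can report no detectable completion under these conditions.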